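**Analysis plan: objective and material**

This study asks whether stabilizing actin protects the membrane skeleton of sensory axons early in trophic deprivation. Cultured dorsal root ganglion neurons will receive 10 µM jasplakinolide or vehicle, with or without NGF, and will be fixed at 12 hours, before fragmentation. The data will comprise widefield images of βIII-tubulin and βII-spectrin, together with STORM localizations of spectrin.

**Outcomes**

Coverage and periodicity will be separate endpoints, because deprivation disorders spectrin in place, whereas this dose preserves order but empties some stretches. Scoring only labeled stretches would exaggerate protection. Axons will be selected by tubulin alone and sampled distally, since healthy proximal axons appear weakly periodic. Coverage will equal spectrin-positive centerline length divided by total tubulin centerline length. Periodicity will equal the autocorrelation peak near 190 nm minus the trough near 95 nm, reported with and without empty segments. Because prior evidence is limited, drug-only controls will establish the coverage loss, and healthy controls will validate the sampling zone.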